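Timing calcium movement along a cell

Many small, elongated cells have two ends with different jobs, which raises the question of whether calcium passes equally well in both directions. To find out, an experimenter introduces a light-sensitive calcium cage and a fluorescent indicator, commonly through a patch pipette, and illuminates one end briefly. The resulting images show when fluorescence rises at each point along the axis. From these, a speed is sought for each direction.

For this purpose, the cell should remain intact. Incubate it with the permeant esters NP-EGTA AM and Fluo-4 AM, rinse, and flash without patching. Estimate speed from the slope of distance versus half-rise time. Since concentrations are unknown, compare responses of like amplitude from the same batch.

A whole-cell pipette fixes concentrations at too high a price, because it can slow spread severalfold and make it falsely lopsided. The probable, though unproven, cause is its steady supply of unspent cage, which captures calcium. Any asymmetry seen under patch therefore needs confirmation in intact cells.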